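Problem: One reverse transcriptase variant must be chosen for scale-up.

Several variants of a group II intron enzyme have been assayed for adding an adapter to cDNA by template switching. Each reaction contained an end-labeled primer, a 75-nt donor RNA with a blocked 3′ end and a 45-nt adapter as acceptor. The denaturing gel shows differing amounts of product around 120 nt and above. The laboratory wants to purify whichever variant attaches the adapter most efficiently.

The usual first move is to pick the lane with the largest share of long products. This can reward the wrong activity. Jumps into another donor, internally or at its blocked end, can give adapter-free cDNA of the expected size, as can free primer starting at template ends.

Remedy: Rank the variants by sequence-confirmed product.

1. For each variant, run no-adapter and primer-plus-adapter controls. Check annealing on a native gel.
2. Quantify completed, unswitched cDNA, including non-templated additions (U), and every longer region (I), without normalizing for length.
3. Excise those regions, amplify without relying on the acceptor sequence, and obtain about 100 independent reads apiece.
4. Determine the fraction of all reads that begin with a correctly primed, full donor copy (c), and the fraction of all reads where that copy continues into adapter (a).
5. Rank by 100 × Σ(I × a) / [U + Σ(I × c)].

Treat close scores as ties, since the fractions are uncertain by roughly ten percentage points before any amplification bias. The weighting is unvalidated, so compare each variant's inferred donor-derived signal with its no-adapter lane, expecting only approximate agreement.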